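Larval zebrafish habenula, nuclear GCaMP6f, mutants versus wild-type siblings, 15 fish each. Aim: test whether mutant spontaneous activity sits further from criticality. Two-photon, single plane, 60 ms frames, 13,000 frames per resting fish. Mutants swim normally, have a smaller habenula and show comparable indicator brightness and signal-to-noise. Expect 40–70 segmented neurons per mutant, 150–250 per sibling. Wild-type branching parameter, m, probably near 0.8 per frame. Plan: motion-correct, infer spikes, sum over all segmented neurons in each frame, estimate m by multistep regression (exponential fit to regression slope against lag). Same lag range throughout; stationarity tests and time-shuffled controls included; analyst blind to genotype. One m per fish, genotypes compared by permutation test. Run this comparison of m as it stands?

Your recordings last 13 minutes, and m = 0.8 implies a decay time of about 270 ms, so length is ample. Normal swimming and motion correction make a movement difference less worrying, while your stationarity tests address drift.

The obvious difference is neuron number. Multistep regression tolerates subsampling because observing fewer neurons ideally multiplies every lagged slope by the same factor, leaving the decay unchanged. That holds if measurement adds no temporal structure of its own.

Nuclear GCaMP6f, however, also filters the activity, with a decay likely to be slower than the 270 ms you want to measure. Spike inference undoes this imperfectly and can leave errors correlated across several frames within each cell. The autocovariance of your sum then mixes single-cell terms, which grow in proportion to neuron number, with shared terms, which grow roughly with its square. If their time courses differ, the fitted m depends on how many cells you sum.

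With three to four times fewer neurons, mutants would give correspondingly more relative weight to the single-cell terms. Short-lived residuals would lower their m, mimicking your hypothesis, whereas a lingering calcium tail could raise it. Comparable brightness and signal-to-noise do not prevent this, since identical cells would produce it. Time shuffling destroys both kinds of correlation, so that control would pass, and the permutation test would treat a consistent bias as a genotype effect. The size of the bias is unknown, but it is tied directly to your comparison.

I would therefore change the analysis before comparing genotypes. Repeatedly draw the same number of neurons from every fish, about 40, average m over draws, and run your permutation test on those per-fish values. As one check, plot m against neuron number within siblings to see how much difference count alone produces. Interpret a genotype difference only if it survives the matching.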